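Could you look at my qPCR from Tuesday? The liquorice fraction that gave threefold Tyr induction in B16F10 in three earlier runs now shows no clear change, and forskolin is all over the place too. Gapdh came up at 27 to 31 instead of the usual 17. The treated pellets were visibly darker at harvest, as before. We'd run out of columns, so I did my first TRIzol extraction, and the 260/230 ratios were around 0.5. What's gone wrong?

The extraction is almost certainly at fault. Gapdh is at least ten cycles late, roughly a thousandfold loss of signal, so this run says nothing about Tyr, and the darker pellets suggest your fraction still works. The likely causes, in order, are these:

1. Guanidine or phenol carried over, which fits your 260/230 and can both inhibit reverse transcription and inflate the RNA reading. Reprecipitate with 0.1 volume of 3 M sodium acetate, 2.5 volumes of ethanol and glycogen, then wash twice with 75% ethanol.
2. Melanin came through and inhibited the enzymes. Suspect this if the RNA is tinted or the darkest samples were worst. It survives reprecipitation, so use a melanin-removing cleanup such as Zymo's OneStep PCR Inhibitor Removal kit.
3. The RNA was lost or degraded, which means extracting again.

To tell them apart, run some RNA on a gel, and repeat the reverse transcription on one sample neat and diluted 1:10, alongside an old column prep. Missing or smeared rRNA bands indicate loss or degradation. If dilution brings Gapdh earlier, rather than 3.3 cycles later, you have inhibition.

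If cleanup doesn't restore Gapdh to about 17, repeat with fresh cells, ideally on columns. With TRIzol, leave plenty of aqueous phase above the interface, add a second chloroform extraction, and wash the pellet twice.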